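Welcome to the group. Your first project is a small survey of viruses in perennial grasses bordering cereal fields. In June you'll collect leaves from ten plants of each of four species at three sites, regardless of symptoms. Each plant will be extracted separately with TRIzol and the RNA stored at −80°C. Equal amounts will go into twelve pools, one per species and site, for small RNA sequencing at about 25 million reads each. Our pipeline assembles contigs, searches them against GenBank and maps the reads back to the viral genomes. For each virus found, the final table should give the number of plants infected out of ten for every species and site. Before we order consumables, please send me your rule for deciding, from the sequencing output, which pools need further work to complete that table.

A pool's read count cannot give the number of infected plants, because one heavily infected plant can yield more viral small RNA than several lightly infected ones. Every positive pool therefore needs its ten stored RNAs tested separately. The harder question is whether a negative pool can be entered as zero.

Pooling saves libraries but dilutes single infections. With ten plants, each contributes roughly 2.5 million reads, which should be ample for a virus that provokes strong silencing. However, these plants are collected regardless of symptoms, and likely candidates include the phloem-limited yellow dwarf viruses, which can be scarce in whole leaves. One such infection might give scattered reads and no contig. Mapping every pool against every virus found in the survey recovers some of these cases, but cannot guarantee all of them.

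A high read threshold would reject stray reads from index misassignment or related viruses, but risk losing weak infections. A low one would catch more infections and prompt some needless tests. Here an unnecessary follow-up costs ten reactions, whereas a miss puts a false zero in the table, so the threshold belongs at the low end. Testing all 120 plants for every virus would be safest, but RT-PCR normally tolerates tenfold dilution well enough to screen apparently negative pools with one reaction each.

The rule is therefore that sequencing decides which viruses to assay, but clears no pool by itself. For each virus found anywhere, any pool with a contig or virus-specific mapped reads has all ten plants tested by RT-PCR, using primers in conserved parts of the recovered sequence. Every remaining pool is tested once with that assay, alongside a positive plant's RNA diluted tenfold, and is split if positive or recorded as zero detected out of ten if negative. Confidence in this rule is high, although sequencing may prove to have missed nothing.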